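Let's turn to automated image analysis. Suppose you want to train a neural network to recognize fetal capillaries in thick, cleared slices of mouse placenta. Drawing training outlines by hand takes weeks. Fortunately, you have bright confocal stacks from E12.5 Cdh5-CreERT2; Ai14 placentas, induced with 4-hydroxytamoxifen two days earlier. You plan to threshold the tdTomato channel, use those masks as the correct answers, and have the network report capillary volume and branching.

What will your network learn? Walk across the barrier with me, starting in the mother's blood. You meet sinusoidal giant cells, which show red. Next comes the first syncytiotrophoblast layer, positive for MCT1, and that shows red too. The second layer, positive for MCT4, is dark. Only then do you reach red fetal endothelium, with roughly seven in ten blood progenitors glowing inside it.

So your masks teach the network to call maternal channels capillaries. It can score beautifully against those masks while inflating vessel volume and joining two separate circulations.

Build your answers from Endomucin or CD34 staining instead, and check that the antibody penetrates the slice. On neighboring thin sections, image tdTomato with both MCT1 and MCT4. You need both, because MCT4 alone shows you just the trophoblast that escaped labeling. Then deliberately include red-bordered maternal spaces as negative examples.

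Could you simply subtract a fixed percentage? No, because the size of the excess is unknown and the pattern has had little testing. Compare reporter masks with antibody masks in your own tissue.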